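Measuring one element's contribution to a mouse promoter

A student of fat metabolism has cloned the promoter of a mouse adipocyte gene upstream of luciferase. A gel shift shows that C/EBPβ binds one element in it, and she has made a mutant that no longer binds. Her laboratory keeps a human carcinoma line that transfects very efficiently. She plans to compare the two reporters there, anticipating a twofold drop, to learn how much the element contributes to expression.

A mutation can remove only the activation that the cell was supplying. Papillomavirus reporters illustrate this: losing an activating C/EBPβ site can cut activity about fourfold in HeLa or keratinocytes yet do almost nothing in C33A. A shortage of the chromatin-remodeling ATPases BRM and BRG1 in C33A is one untested explanation. Reports are mixed, and those magnitudes cannot be assumed for a mouse promoter, so the student must test her own system.

She should first immunoblot candidate hosts for BRM, BRG1 and the activating LAP and inhibitory LIP isoforms of C/EBPβ. The decisive step is then to pilot both reporters in the carcinoma line and in differentiating mouse preadipocytes, alongside an established activating-site mutant and its parent. Stimulation by excess LAP cannot replace this control, because it may be indirect.

Only after finding a host in which the control mutant loses activity should she choose an effect size and replicate number. If her own mutant falls in preadipocytes but matches wild type in the carcinoma line, the element's contribution depends on cell type.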